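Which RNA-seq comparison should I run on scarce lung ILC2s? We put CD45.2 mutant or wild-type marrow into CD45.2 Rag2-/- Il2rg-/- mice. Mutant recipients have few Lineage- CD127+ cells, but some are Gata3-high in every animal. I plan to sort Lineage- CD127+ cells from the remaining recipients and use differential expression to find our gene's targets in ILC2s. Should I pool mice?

**Best answer:** Your target list could end up describing host versus donor cells, and pooling won't fix that. This strain can keep immature Lineage- CD127+ lung cells, including Gata3-high ones, which share your donors' CD45.2. Findings vary between labs, so first examine your own untransplanted, equally conditioned mice.

Those residual cells lack ST2 and CD25. Sort only cells expressing both, using a gate that is essentially blank in untransplanted animals and full in wild-type recipients. Confirm Gata3-high RORγt- staining on a fixed aliquot. If mutants yield only marker-negative cells, genotype those before interpreting any expression differences.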